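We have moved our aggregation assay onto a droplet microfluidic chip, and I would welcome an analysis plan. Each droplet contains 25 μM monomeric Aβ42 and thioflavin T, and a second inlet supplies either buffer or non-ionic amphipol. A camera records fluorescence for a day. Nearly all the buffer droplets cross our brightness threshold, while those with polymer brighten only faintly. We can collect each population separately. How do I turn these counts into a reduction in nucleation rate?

Hold off on the rate calculation until you know what the faint droplets contain. Your threshold treats a dark droplet as one without fibrils. However, Aβ42 that meets non-ionic amphipol as a monomer can become richly fibrillar while hardly lighting up the dye. One possible explanation is that polymer settles on the fibril surface and obstructs binding. Counting more droplets would only make a biased answer more precise.

1. Collect both populations at the same age, once the controls have formed fibrils, and recover the aqueous phases identically. Incubate matching mixtures in tubes in case breaking the emulsion alters the aggregates.

2. Prepare a reference by assembling oligomers in dodecyl phosphocholine, adding amphipol, and then extracting the detergent with adsorbent beads. In this order, the polymer keeps the peptide fibril-free, although your camera may scarcely distinguish it from a sample full of hidden fibrils.

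3. Examine everything by negative-stain electron microscopy, which is the decisive step. Try about 15 μM peptide, a one-minute adsorption on glow-discharged carbon grids, and 0.75% uranyl formate. Inspect several fields for fibril abundance and for particles lining the fibrils.

4. Include a peptide-free polymer sample, because spheres around 5 nm wide may be either empty amphipol or trapped oligomers.

5. If the faint droplets yield many fibrils, your counts do not measure nucleation. If they yield none, suppression is plausible, and size exclusion chromatography with limited proteolysis can characterize what remains soluble.

6. To quantify aggregation, centrifuge pooled material and measure peptide without the dye. The sedimented fraction equals 1 − (supernatant concentration / total concentration).

The evidence behind this warning is sparse, and similar endpoint images would not prove equal fibril mass or unchanged kinetics. Rates would need a separately validated time course. Meanwhile, describe your result as fewer bright droplets.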